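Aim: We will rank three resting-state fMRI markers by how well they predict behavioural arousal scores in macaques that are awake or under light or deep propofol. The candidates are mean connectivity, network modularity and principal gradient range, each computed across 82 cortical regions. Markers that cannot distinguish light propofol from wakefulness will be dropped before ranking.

Analysis: Default embedding could eliminate gradient range prematurely. In such macaque data it misses the light propofol narrowing that cosine or denser matrices detect, and adjusting alpha does not help.

We designate cosine at 10% density as primary and will also run normalized angle at 10%, 50% and 90%, all at alpha 0.5. We will call a variant more sensitive only if its within-animal state differences, divided by scan-to-scan standard deviation, are consistently larger in the same direction in low-motion, well-connected scans. All four will be reported, and the primary version will determine the marker's rank.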